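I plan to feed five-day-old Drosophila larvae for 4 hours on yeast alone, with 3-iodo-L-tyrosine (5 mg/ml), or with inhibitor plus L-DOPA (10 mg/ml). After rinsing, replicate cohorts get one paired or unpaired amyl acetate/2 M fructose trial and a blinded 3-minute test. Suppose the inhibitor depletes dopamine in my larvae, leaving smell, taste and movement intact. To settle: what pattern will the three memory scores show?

L-DOPA enters the pathway just after the blocked step. The inhibitor acts on tyrosine hydroxylase, which converts tyrosine to L-DOPA, but leaves dopa decarboxylase free to convert L-DOPA to dopamine. The third group can therefore make dopamine even while the inhibitor is still present.

The practical question is whether enough L-DOPA arrives, since it dissolves poorly and oxidises in air. At 10 mg/ml, roughly 50 mM, some will remain suspended, but larvae eat suspended particles along with their yeast. Oxidation would have to destroy most of this generous supply within four hours to prevent rescue, which is unlikely in a freshly prepared mixture. Uptake and decarboxylation can occur within that period, and training and testing take only minutes afterwards.

Feeding does raise dopamine without targeting particular cells, but it need not reproduce the timing of the reward signal. Dopamine neurons store the transmitter in vesicles and release it when fructose activates them, so refilling their stores should restore signalling to the mushroom body at the right moment. With smell, taste and movement intact, a lower score in the depleted larvae can reasonably be read as weaker associative memory.

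The expected pattern is high, low and high again. Larvae fed yeast alone should show a clearly positive score, with paired cohorts preferring amyl acetate more than unpaired cohorts do. A single trial with 2 M fructose is enough for that, giving a modest score of roughly 0.2–0.3 when calculated as half the preference difference. Larvae fed the inhibitor should score lower, approaching zero if depletion is strong. Larvae fed inhibitor plus L-DOPA should score above the inhibitor group, at or somewhat below the control level.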